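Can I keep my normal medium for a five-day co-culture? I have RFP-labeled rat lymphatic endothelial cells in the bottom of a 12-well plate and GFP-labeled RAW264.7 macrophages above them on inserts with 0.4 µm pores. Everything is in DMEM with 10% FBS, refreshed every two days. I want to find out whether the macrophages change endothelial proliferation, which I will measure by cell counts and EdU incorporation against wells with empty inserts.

Keep your normal medium and feed all the wells on the same schedule. It suits the question you are asking.

Serum is a problem with this pair of cells when they are mixed in direct contact and the aim is to count hybrids. In that setting, 10% FBS almost eliminates fusion, so the cultures are moved to serum-free DMEM with albumin after attachment. Your macrophages sit on a 0.4 µm membrane that keeps them away from the endothelial layer. You are measuring the effect of soluble signals, and nothing in that readout depends on fusion. Five days of starvation could kill endothelial cells and obscure the growth response.

Seed equal endothelial numbers, sparsely enough that they will not be confluent at harvest. Use the same serum lot and volumes throughout, including in the empty-insert controls. Watch for yellowing medium, since RAW264.7 cells grow quickly, and feed every group more often if necessary. Give all wells an identical EdU pulse, then compare cell counts and EdU-positive fractions across independent experiments.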